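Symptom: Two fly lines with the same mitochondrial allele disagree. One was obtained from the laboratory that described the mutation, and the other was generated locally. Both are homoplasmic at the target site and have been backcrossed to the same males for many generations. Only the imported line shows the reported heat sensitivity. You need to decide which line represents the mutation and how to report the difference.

A hasty report would call the original phenotype irreproducible, or blame an unrelated lesion, when both lines may be showing the mutation's true behavior. Backcrossing equalized their nuclei but left each with its founding mother's mtDNA.

A harmless variant in another mitochondrial gene can decide the outcome. CoI T300I is temperature-lethal alongside CoIII leucine 109, whereas the proline in most stocks, including the tested w1118, rescues it.

Sequence the full mtDNA coding region of both lines, reading CoIII 109 first if your allele is T300I. Then remake the allele using females that match the original haplotype, bringing transgenes in through males. Verify the match and homoplasmy before predicting anything, and pilot against the unmutated donor. Report each phenotype with its haplotype.

If an unknown modifier follows the mothers, combine mutant and suppressing genomes by cytoplasmic transfer, and select recombinants with a germline restriction enzyme that cuts each at a different position. Plan on thousands of females. Find the segment shared by rescued recombinants retaining the mutation, exclude residual wild-type genomes by cutting them, and confirm in a background naturally carrying the candidate.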